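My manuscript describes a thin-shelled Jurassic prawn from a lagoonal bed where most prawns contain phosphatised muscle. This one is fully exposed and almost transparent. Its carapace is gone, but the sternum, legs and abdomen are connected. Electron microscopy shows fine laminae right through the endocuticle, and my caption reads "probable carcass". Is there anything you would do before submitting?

Withdraw that caption. Thin-shelled moults can retain fine inner laminae, though nobody knows how often, so the lobster criterion cannot justify even "probable".

Because your bed routinely preserves muscle, search for it in visible and 365 nm ultraviolet light. Both muscle and cuticle glow, so verify emptiness by comparing peak-normalised spectra from several spots with local examples of each. If you find muscle, write "carcass". If there is none, write "moult". The selectively missing carapace reinforces that verdict, provided the sediment shows still water and rapid covering.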